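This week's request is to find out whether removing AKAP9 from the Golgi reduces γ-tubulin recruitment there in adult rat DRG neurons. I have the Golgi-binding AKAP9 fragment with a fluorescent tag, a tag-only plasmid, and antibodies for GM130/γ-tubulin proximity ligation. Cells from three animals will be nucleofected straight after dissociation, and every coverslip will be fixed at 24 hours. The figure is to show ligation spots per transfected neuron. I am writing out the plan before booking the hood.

Is the fragment suitable here? It causes trouble when neurons must be followed for days, because it reduces long-term viability and dying cells then pass for cells unable to start an axon. A recording out to 64 hours would call for marked CRISPR knockout. My coverslips are all fixed at 24 hours, however, which is within the period when the fragment is usable. I will go ahead with it. It also fits the question, since it displaces the Golgi pool, whereas knockout removes AKAP9 everywhere and may not have depleted it that early.

I will split each animal's cells between fragment and tag-only reactions, keep total DNA at or below 2 µg per reaction, and change the medium after two hours. Both groups will be fixed together, because γ-tubulin recruitment is transient. On sister coverslips I will stain GM130 and endogenous AKAP9, using an antibody that does not recognise the fragment, to confirm displacement. Then I will count ligation spots blind in tagged neurons and compare the groups animal by animal.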